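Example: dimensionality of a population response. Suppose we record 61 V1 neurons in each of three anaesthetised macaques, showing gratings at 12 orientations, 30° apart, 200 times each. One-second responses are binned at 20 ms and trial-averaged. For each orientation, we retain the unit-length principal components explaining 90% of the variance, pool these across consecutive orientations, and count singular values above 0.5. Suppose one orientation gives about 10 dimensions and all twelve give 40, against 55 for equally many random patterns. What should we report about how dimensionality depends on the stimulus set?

Each processing step does something besides its intended job. Binning and averaging suppress fast and trial-specific activity, so the result describes mean responses. They also leave some sampling noise, and scaling components to unit length gives a weak, noisy component the same weight as a strong one. Averaging 200 trials cuts the noise amplitude about fourteenfold. What remains could inflate the counts, but independent noise pushes the pooled value towards the random benchmark, so it is a poor explanation for a shortfall of 15 dimensions.

The 90% cutoff determines how many patterns enter the pool, and a different choice would change both the 10 and the 40. However, the same rule applies to every orientation, and the benchmark contains equally many patterns. To create the trend, the cutoff would have to admit mostly unrelated noise or discard the very components that make the subspaces coincide. With 90% of well-averaged variance retained, a change in magnitude is much likelier than a reversal.

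Pooling has side effects too. Repeated patterns increase singular values and can lift marginal ones above 0.5, while 61 neurons impose a ceiling that forces the curve to flatten. Exact duplication of one orthonormal set would still give 10 dimensions, though, so reaching 40 requires differing patterns. The random benchmark faces the same threshold and ceiling, making 40 against 55 the informative comparison, rather than 40 against 120.

The report should say that dimensionality grows as the stimulus set widens, from about 10 for one grating to 40 for all twelve, but less than for equally many random patterns. Different gratings therefore recruit partly shared and partly new population patterns. The counts should be presented as specific to these neurons, thresholds and anaesthetised conditions, noting that the twelve angles span 360° and so represent six orientation axes.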